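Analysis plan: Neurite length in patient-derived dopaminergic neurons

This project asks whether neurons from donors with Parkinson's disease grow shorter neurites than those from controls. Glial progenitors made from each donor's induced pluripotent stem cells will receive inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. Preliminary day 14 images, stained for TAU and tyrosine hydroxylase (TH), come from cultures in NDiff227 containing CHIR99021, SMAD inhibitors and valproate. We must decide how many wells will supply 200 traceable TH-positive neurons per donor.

These counts arise from transcription factors acting together with the medium, and the preliminary medium lets glial progenitors become neurons while few acquire TH. Planning from it would inflate the number of wells needed. We will therefore convert in B27/Neurobasal with doxycycline and growth factors, without CHIR99021, SMAD inhibitors or valproate, expecting roughly tenfold higher TH efficiency. CHIR99021 helps fibroblasts but hinders these cells. Because supporting evidence is limited, we will check both media in independent batches from each line, then divide 200 by the new traceable TH count per well.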